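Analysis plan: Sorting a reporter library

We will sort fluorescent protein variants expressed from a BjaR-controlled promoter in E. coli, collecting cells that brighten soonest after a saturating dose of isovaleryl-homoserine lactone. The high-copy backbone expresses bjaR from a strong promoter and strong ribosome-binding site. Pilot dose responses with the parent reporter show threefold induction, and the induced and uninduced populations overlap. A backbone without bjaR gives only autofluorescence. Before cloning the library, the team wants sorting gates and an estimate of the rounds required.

Reduce BjaR translation roughly a hundredfold, using BBa_B0033, before setting any gates. Surplus activator probably drives expression ahead of induction and may also limit induced brightness, so weakening it can move the two populations apart from both sides. Stricter gates would mostly discard cells. The expected cost is a severalfold higher half-maximal dose, which extra inducer covers. Since the gain depends on the construct, compare dose curves for the original, this version and a weaker one, holding reporter translation constant. Calculate gates and rounds from whichever separates best.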